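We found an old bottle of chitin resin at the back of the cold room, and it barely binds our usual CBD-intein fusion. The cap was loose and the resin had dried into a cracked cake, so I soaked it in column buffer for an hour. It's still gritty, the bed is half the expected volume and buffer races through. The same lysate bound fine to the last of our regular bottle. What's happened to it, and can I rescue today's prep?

The beads have almost certainly collapsed on drying. Chitin chains hydrogen-bond tightly as the water leaves, closing the pores your fusion needs to enter, which explains the grit, small bed and fast flow. That is largely irreversible, so more soaking or NaOH regeneration is unlikely to help. Your protein should be fine and sitting in the flow-through.

1. Put the flow-through, early washes and unused lysate on ice with protease inhibitors. Keep DTT and other thiols out, since they trigger cleavage and separate your target from its tag. For a pH-triggered intein, stay at about pH 8.5. A quick gel of load and flow-through will confirm that the fusion is there and intact.
2. Borrow good resin, or regenerate the portion from your regular bottle once you've eluted any protein on it. Strip it with three bed volumes of 0.3 M NaOH, soak for 30 minutes and follow with seven more. Rinse with about twenty volumes of water and five of column buffer, checking that the pH is back to normal.
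3. Spin the saved material and reload at 0.5 to 1 mL/min, or mix it with the resin for an hour at 4 °C. Allow roughly 1 mL of bed per 2 mg of fusion, then wash and cleave as usual. If resin is short, save this flow-through for a second round.

If your good column is still loaded and you haven't started cleavage, try passing the saved material over it first, as it may have spare capacity.

If you can't get working resin by tomorrow, add 10% glycerol, snap-freeze the material and keep it at -80 °C until a new bottle arrives. Most fusions tolerate one thaw better than days in crude lysate. Any unlysed cells are best left as frozen pellets.

Discard the dried bottle, and store its replacement tightly capped in 20% ethanol at 4 °C.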